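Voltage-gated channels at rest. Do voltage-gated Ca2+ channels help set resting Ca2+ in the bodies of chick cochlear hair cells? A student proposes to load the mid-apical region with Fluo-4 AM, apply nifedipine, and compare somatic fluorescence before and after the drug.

Measure the lower half of the soma, excluding the apical puncta. This region dims by about half with tip-link breakage. The upper soma apparently stays bright, though only single-cell examples support this, so including it could mask a drug effect.

Test the choice in loaded cells at non-saturating gain. Image both halves before and after breaking tip links with EGTA, restoring normal Ca2+ first, and compare with a sham. If neither dims, check loading and transduction. If they dim equally, use the whole soma for nifedipine. If the lower dims more, keep it.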